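Staining for two surface proteins is meant to separate conventional from regulatory T cells. Cells bearing both are mostly conventional in blood, but can look regulatory in breast tumours, possibly through conversion. Keeping the blood definition exaggerates how many clones the lineages share.

Likewise, βIII-tubulin staining is meant to measure axons growing from cultured retina. After a loss of blood supply, more glial support cells migrate out, some carrying that protein, and stained area overstates regrowth. In both cases, a changed setting lets a second population into the count.

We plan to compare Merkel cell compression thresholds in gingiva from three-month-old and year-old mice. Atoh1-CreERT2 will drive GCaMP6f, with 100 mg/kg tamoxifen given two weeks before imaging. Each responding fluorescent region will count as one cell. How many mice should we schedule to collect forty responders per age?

The schedule rests on a skin marker keeping its meaning in the mouth, where other lineages may share it. Labeled non-Merkel cells would enter our tally as glia enter the axon area. We would reach forty too soon, book too few mice, and perhaps compare the wrong cells.

Limited evidence shows that this driver can label mostly non-Merkel cells in oral epithelium, and such cells respond to compression too. Settle identity before numbers:

1. Use VGLUT3-Cre to drive GCaMP6f.
2. Stain gingival whole mounts at both ages for GFP and keratin 8. Divide double-positive cells by all GFP-positive cells.
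3. Analyze individual cells within clusters only, since most scattered ones lack keratin 8.
4. Allow for only about one in five responding, or roughly 200 imaged cells per age, and set mouse numbers from a pilot's yield.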